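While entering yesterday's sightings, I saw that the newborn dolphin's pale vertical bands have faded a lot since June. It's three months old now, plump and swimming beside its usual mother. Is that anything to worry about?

No, that's normal. Those bands are fetal folds, or fetal lines, left by the calf lying curled in the womb. They fade over the first weeks to months, so being much fainter at three months is right on schedule. A plump calf keeping close to its mother is just what you hope to see.

Note the fading in the sighting record and keep a dated side-on photo, since it helps support your estimated birth date. Link the record to the mother's ID, as the calf probably won't have reliable marks of its own for some time.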